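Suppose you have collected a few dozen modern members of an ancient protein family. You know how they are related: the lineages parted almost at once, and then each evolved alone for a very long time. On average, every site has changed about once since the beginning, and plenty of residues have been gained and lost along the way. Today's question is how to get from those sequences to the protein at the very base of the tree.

Surely you should give the aligner that tree? With PRANK, yes. With PAGAN or Clustal Omega, you may improve younger ancestors and damage the very one you want. So start from MAFFT L-INS-i, or E-INS-i for several domains, which generally beat even guided PRANK at the root. Then bring in your tree for the reconstruction. Fear splitting true homologs more than overmerging, because spare columns probably turn into residues that never existed. We know this only from simulation, so simulate on your own tree and see which root comes back best.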